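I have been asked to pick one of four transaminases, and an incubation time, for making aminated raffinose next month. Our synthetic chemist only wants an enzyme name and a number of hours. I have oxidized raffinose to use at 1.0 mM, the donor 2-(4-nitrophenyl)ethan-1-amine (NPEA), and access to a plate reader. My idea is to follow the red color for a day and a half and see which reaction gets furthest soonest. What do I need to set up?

Both answers depend on the shapes of the progress curves, so every reading has to reflect the product accumulated so far. NPEA's red product is insoluble. My instinct would be to pipette each well up and down and put on a clean seal, but suspensions of this material reportedly give only rough estimates.

I can get concentrations by shaking the plate upside down, so that the solid builds a transparent layer on the seal. Once I do that, changing the seal means binning the signal. I could mistake the resulting flat curve for a finished reaction and recommend stopping too early.

Each well of a clear 96-well plate will get 200 µL containing the oxidized raffinose, 10 mM NPEA, 20 µM pyridoxal phosphate and 50 mM HEPES at pH 7.5. I'll begin with 0.15 mg/mL of each enzyme, a loading that is enough for some transaminases. I also need enzyme-free blanks and pyruvate standards from 0.1 to 1.0 mM, taken to completion over 24 h under the same conditions.

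I'll press on Bio-Rad MSB-1001 film and shake with the film underneath at 37 °C and 600 rpm. At 2, 4, 8, 12, 24 and 36 h, I'll turn the plate upright, read nine spots per well at 440 nm through that film, and put it back inverted.

After averaging the spots and subtracting blanks, I'll convert with the completed standards, whose response is nearly straight over that interval. Anything under 0.1 mM gets recorded as below range.

For some transaminases on oxidized oligosaccharides, this approach follows the reaction for as long as 36 h and orders the enzymes as direct product analysis does. That fits my job. I'll recommend the enzyme with the most product, together with the earliest time after which its curve shows no useful gain.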